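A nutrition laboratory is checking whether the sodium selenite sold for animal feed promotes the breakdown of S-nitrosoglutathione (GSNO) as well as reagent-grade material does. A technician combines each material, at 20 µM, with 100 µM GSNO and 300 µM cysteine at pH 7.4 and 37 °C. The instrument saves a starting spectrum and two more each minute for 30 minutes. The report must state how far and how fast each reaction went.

Two processes shape these recordings. GSNO loss lowers absorbance at 334 nm within minutes, and broadly absorbing secondary products can then raise it to a plateau.

**1. Why can't the last spectrum tell us how much GSNO remains?**

It counts those products as GSNO, even after A500 is subtracted. The initial signal is only about 0.09 per centimeter, so a product contribution of 0.04 would turn complete breakdown into an apparent 55%.

**2. How should the technician measure the extent?**

She should graph A = A334 − A500 over time and calculate (A_start − A_min)/A_start, stating when the minimum occurred. With cysteine, it should come at around five minutes or sooner. A rebound makes the result a lower bound. Disappearance of the 334 nm band supports completion, while growth in uncorrected absorbance near 480 nm reveals the products.

**3. If both materials finish the reaction, how can she compare them?**

She should fit only the descent to A(t) = c + a·exp(−bt) and compare b. Extent saturates, so it cannot distinguish them.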